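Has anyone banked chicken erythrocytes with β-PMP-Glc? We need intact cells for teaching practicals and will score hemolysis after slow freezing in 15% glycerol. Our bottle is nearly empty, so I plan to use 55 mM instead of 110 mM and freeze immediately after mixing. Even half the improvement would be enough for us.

Either shortcut could leave you worse off than plain glycerol. Protection isn't proportional: 55 mM can lower red cell survival, and even 110 mM can cost 10–20 percentage points when frozen immediately or held on ice. Use smaller samples and start with 110 mM for 10 minutes at room temperature. Those conditions aren't established for bird cells, so pilot warm and iced holds of 0, 5, 10 and 30 minutes against matching glycerol-only tubes. Then vary the concentration both ways, and bank only under conditions that beat their control after thawing.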